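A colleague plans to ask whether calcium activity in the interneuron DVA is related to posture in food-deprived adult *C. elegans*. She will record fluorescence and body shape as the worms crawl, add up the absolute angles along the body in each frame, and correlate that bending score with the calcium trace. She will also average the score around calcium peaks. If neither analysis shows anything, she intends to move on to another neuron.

Both analyses rely on one sum that combines two kinds of bending. Around DVA peaks in food-deprived adults crawling forward, undulation briefly strengthens and turning weakens on average, with no clear change in the sum, probably because they cancel. Whole-recording correlations miss these brief changes too, so she could abandon a real association.

She should separate the two patterns. Principal component analysis of pooled wild-type postures, each described by 24 signed angles, gives basic shapes called eigenworms. She should subtract each angle's mean over time, project onto the first two eigenworms, rebuild the posture and restore the means. That is the undulation mode, and the original posture minus it is the turning mode. Summing absolute angles within each gives two amplitudes per frame to set beside her total.

She should pick peaks only during forward movement, since DVA activity also rises in pauses and reversals. She can then compare all three amplitudes over one to two seconds before and after the same peaks, with animals as replicates. I would approve the plan with that analysis added.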